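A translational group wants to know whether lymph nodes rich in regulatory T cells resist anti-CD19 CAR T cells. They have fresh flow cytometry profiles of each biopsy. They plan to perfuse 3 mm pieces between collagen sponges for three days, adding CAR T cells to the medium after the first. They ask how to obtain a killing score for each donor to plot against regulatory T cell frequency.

Embed the pieces in 0.5% agarose, omitting the sponges. The reason follows from bookkeeping. Ignoring division, live B cells remaining equal starting cells minus washout, background death and killing. Sponges let lymphocytes escape and worsen survival, so those losses obscure killing. Agarose shrinks both. Despite its fine pores, a few circulating CAR T cells enter and measurably deplete B cells within 48 hours. Matched embedded tissue given untransduced T cells estimates the residual losses, giving killing = 1 − (live B cells with CAR / live B cells in control). Evidence is limited, so pilot both mounts.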